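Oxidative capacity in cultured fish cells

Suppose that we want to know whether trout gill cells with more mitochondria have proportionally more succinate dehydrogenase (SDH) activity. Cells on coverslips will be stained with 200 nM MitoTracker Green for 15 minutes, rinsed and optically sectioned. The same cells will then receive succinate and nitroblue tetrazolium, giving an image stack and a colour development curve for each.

Each curve arises as electrons from succinate reduce tetrazolium to a dark deposit. Its slope therefore reports the enzyme's condition after staining. In some cultured human cells, this loading lowers maximal SDH activity despite thorough washing and an artificial electron carrier. Whether gill cells respond similarly needs testing.

Prepare three sets of sister coverslips from a few independent cultures: unlabelled, mock-loaded with everything except MitoTracker, and dye-loaded. Image them identically, then compare the linear rise in optical density at 570 nm.

If only the dye-loaded cells are slower, try matrix-targeted GFP, checking its rates against untransduced cells. If mock-loaded cells also slow down, revise the loading procedure and retest. If neither group slows, retain the dye under those conditions. When testing is impractical, choose GFP.

Use a single label for the whole series, since GFP can yield larger volume estimates than a dye such as MitoTracker Red. With the label settled, divide mitochondrial volume by cell volume and plot each gill cell's rate against that fraction.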